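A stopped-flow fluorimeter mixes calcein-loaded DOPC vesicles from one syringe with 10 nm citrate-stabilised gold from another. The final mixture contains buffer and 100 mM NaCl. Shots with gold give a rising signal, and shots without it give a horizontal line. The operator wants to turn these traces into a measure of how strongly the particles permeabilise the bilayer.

Assigning the whole rise to gold would credit the particles with an effect that may also require salt.

Concentrated calcein is self-quenched and brightens on escape, so fluorescence is approximately linear in the amount released. Taking the particle-free signal as zero and a Triton-lysed mixture as complete release gives the percentage:

R = 100 × (F − Fblank)/(FTriton − Fblank).

Now consider what produces that release. Let g and s equal one when gold and added salt are present, and zero otherwise. At a chosen time, write the escaped fraction as:

L = b + a·g + c·s + j·g·s.

Here b is background leakage, a is the gold contribution, c is the salt contribution, and j is their joint contribution. The saline blank measures b + c. The saline sample measures b + a + c + j. Subtraction leaves a + j, however flat the blank is. Only with s = 0 does subtraction isolate a. For this system, expect a to be near zero, because gold can bind and bend the bilayer in low salt without opening it.

The procedure follows:

1. Load 50 mM calcein in 3 mM citrate, and exchange the vesicles into buffered sucrose by size exclusion.
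2. Prepare NaCl and sucrose conditions with the same buffer and pH, both matching the measured internal osmolarity after mixing.
3. Collect shots with and without gold in each, keeping the batch and particle-to-lipid ratio fixed.
4. Repeat with neither osmolyte, alongside an osmotic blank, to exclude protection by sucrose.
5. Obtain Triton readings, calculate R with each medium's blank, and check whether gold quenches free calcein.
6. Examine binding and aggregation in both media using electron microscopy, light scattering and plasmon absorption.

Release confined to NaCl is salt-dependent, while release in both means added salt is unnecessary. The algebra supplies no mechanism. Bilayer stiffening by ions is unproven, and particle aggregation could contribute.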